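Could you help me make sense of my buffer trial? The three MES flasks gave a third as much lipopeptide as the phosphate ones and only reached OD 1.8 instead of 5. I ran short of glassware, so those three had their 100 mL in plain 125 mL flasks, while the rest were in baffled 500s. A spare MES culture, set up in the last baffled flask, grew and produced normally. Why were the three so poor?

Those three were almost certainly short of oxygen. A plain 125 mL flask holding 100 mL has very little surface area and barely swirls, whereas the same volume in a baffled 500 is well aerated. Your spare culture is the telling control, because it had MES in the right flask and behaved normally.

The yields fit too. An OD of 1.8 is 36% of 5, so a third as much lipopeptide means production per cell was about the same, and you simply had fewer cells. Nothing here counts against MES, although one good flask is too little to show that the buffers are equivalent.

I'd repeat it this way:

1. Use identical baffled flasks filled to 10 to 20% of their volume, with the same closures and shaking speed, and three per buffer.
2. If glassware is still short, run one or two flasks of each buffer together and repeat on separate days. Alternatively, put all the cultures in plain 125s with 15 to 20 mL each, at 200 to 250 rpm.
3. Inoculate each run from one preculture, matching starting OD and pH. A pH near 6.5 suits both buffers, as MES holds poorly above about 6.7.
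4. Record final pH and OD, and compare both titre and titre per OD. Bring samples to the same pH, around 7.5, before spinning, since lipopeptides can precipitate from acidic broth.

If MES falls behind in matched flasks, look first at pH drift, then at whether that medium supplies enough phosphate as a nutrient. If neither explains it, try MOPS at the same pH, since 100 mM MES can suppress lipopeptide production in Bacillus subtilis. Keep the three original flasks in your notes, but leave them out of the buffer comparison.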